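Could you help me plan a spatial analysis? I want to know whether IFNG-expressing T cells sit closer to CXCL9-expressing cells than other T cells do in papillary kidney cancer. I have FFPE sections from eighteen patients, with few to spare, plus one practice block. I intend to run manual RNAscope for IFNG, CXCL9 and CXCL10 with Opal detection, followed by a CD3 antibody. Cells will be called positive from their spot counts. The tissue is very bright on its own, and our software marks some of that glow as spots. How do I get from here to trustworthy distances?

Your distances depend on correct positive calls, so fix the background at the bench. Use an alkaline peroxide photobleach, placed after AMP3 and before the first HRP reagent.

That placement matters most. Bleaching during pretreatment seems safer, but it impairs staining, probably by degrading RNA before the probes bind. Weak IFNG expressers would land in your negative group, and missed CXCL9 cells would inflate the distances. Bleaching after detection endangers the dyes. Between those stages, the amplification trees are built and withstand the bath well enough for counting.

1. Pretreat normally, including the kit's own peroxide block, target retrieval and protease.
2. Hybridize the probes and run AMP1, AMP2 and AMP3 with their washes.
3. Rinse briefly in PBS.
4. Place the slides flat in a clear dish of freshly made 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. Set it on a white lightbox for 30 minutes.
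5. Rinse thoroughly in sterile deionized water and then wash buffer, as carryover could inhibit HRP.
6. Take each channel through its HRP reagent, Opal dye and HRP blocker.
7. Stain for CD3, counterstain and mount.
8. Segment the cells and set spot thresholds against the negative control. Measure each T cell's distance to its nearest CXCL9-positive neighbor, then compare IFNG-positive and IFNG-negative T cells within each patient.

Start with the practice block. The support for this order is qualitative and comes from automated staining, and some signal may still be lost. Run POLR2A and dapB on adjacent sections, each with and without bleaching, and image them identically. You want lower background, steady POLR2A spots per cell and essentially empty dapB. If counts decline, reduce the bleaching time while keeping its position. If the unbleached spots prove easy to count, leave the bleach out.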